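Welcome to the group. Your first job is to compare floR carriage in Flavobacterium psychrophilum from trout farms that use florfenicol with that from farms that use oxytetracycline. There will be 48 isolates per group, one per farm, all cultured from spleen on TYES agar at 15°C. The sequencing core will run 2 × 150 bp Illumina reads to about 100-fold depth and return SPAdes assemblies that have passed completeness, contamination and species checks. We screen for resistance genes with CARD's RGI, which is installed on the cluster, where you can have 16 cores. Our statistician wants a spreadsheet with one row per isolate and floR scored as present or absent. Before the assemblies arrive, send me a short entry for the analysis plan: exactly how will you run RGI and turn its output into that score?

We should consider what RGI does when handed one of our genomes. It predicts proteins, compares them with CARD references and, by default, reports only Perfect and Strict hits. The floR model is built around proteobacterial sequence, whereas Flavobacterium belongs to the distant Bacteroidota. A recently acquired, familiar floR should pass, but a divergent version could fall below the bit score cutoff and vanish from the output. We don't know that our isolates carry one, but we would record it as absent without any warning.

Keeping Loose hits costs little. However, RGI will also meet ordinary major facilitator transporters whose nearest CARD match happens to be floR, so counting every such label could make both groups look positive. We need to distinguish these by their relationships to known proteins.

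Could the assemblies lose the gene? At 100-fold depth, a gene of about 1.2 kb should usually assemble even if flanking repeats do not, so we can work from the full contig set. The contamination and species checks make a foreign source unlikely, and expression at 15°C is irrelevant to detecting DNA.

Our entry can therefore read as follows. We will run rgi main on each assembly with contig input, BLAST alignment, 16 threads, the include_loose option on and nudging off, using one recorded version of RGI and CARD. Blind to farm treatment, we will extract all hits to floR or related phenicol exporters. An isolate scores present if a hit covers at least 80% of the reference, our chosen threshold, and is either a Perfect or Strict floR call or groups with FloR, with strong support, in a protein tree containing diverse FloR sequences and other Bcr/CflA family transporters. All other isolates score absent.

I'm confident this is safer than the defaults, although it may uncover no additional carriers.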